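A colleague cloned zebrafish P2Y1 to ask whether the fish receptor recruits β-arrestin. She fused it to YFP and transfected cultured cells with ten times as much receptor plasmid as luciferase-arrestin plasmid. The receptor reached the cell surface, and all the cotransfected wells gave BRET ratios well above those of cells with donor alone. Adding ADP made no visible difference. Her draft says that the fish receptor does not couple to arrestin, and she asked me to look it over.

The conclusion is premature, because her untreated cells may already show the coupling she wants. Mammalian P2Y1 is active without ligand, and in excess it can engage so much arrestin that ADP adds nothing. That evidence comes from tagged receptor in one cell line, so she must test her own construct.

I advised her to keep arrestin DNA low and constant, say 100 ng per well of a six-well plate, while stepping receptor DNA from 1,000 ng down to 1 ng in roughly threefold dilutions. Empty vector makes up the difference. The lowest doses matter most, since modest reductions may leave the baseline saturated.

Each transfection needs a 15-minute treatment with vehicle, 10 µM ADP or 10 µM MRS2500, an inverse agonist whose activity at the fish receptor also needs confirming. She should subtract the vehicle acceptor/donor ratio from each ligand ratio and verify steady donor counts. If dilution lowers the baseline, shrinks the MRS2500 drop and uncovers an ADP rise, excess receptor was hiding recruitment. She should then work wherever that rise is largest and repeatable.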